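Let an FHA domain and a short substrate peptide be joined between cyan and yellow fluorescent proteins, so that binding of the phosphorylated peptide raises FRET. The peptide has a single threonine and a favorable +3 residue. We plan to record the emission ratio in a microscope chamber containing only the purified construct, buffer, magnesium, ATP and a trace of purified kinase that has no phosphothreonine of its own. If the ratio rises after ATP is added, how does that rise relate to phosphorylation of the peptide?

Start by counting the available ligands. In cells, FHA recruitment combines contributions from many phosphoproteins, weighted by abundance, accessibility and affinity, including contacts outside the motif. That is why cellular targets are assigned with phosphosite mutants. This chamber offers only the built-in peptide, so the sum has one term.

With a fraction f phosphorylated, each channel's intensity is I = (1 − f)I₀ + fI₁, where I₀ and I₁ are the unphosphorylated and fully phosphorylated values. Thus f = (I − I₀)/(I₁ − I₀). Yellow emission rises with f as cyan falls, so read the rising ratio as phosphorylation of that peptide.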